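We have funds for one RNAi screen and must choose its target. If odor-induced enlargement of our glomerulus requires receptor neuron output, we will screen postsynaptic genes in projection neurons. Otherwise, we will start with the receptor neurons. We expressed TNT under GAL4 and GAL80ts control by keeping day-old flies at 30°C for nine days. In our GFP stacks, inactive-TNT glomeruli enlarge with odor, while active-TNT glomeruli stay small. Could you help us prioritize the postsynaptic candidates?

Hold off on ordering lines, because those stacks cannot yet tell you which cells to screen. Strong TNT expression can damage axons, particularly in young adults, and damaged terminals could conceal growth. Your inactive control lacks both the block and the toxicity, so it cannot distinguish them.

Repeat the deciding experiment with less toxin. Maintain flies at 17°C until roughly eight days after eclosion, then give four days at 27.5°C with odor or air, treating both genotypes alike. Have someone score coded images, old and new, for beaded, broken or missing axons. These settings rest on experience with one neuron class, so use older flies or milder induction if injury persists. Confirm the block by imaging projection neuron odor responses. Then express each volume relative to its genotype's air median.

If healthy-looking, silenced axons still fail to expand while controls do, a postsynaptic screen is reasonable. Include neuropeptide receptors alongside acetylcholine receptors, since TNT can block both signals. If growth returns, begin with the receptor neurons.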